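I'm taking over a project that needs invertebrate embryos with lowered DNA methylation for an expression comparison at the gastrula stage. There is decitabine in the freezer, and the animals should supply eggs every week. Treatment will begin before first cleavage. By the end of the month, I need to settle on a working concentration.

Most people would raise the dose until the embryos looked wrong. But in early *Nematostella* and *Owenia*, this drug class produces defects with little demethylation, so appearance can't guide me. I'll test my own species with several compounds and doses, GSK-3484862 and zebularine among them, scoring health and measuring global methylation against solvent controls in replicate. Where nothing is lost, I'll alter drug, dose or timing. Where loss accompanies damage, I'll need another method. I'll adopt a condition that lowers methylation and spares development, and size the comparison for that reduction.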